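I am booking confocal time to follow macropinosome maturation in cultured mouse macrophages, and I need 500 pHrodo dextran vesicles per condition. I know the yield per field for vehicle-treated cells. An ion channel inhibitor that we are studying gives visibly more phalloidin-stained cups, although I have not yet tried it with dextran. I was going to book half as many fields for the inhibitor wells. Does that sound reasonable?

Book equal numbers for now. Fields per condition should be 500 divided by your vehicle yield per field, at the same cell density and pulse length. Halving that risks leaving you with about 250 vesicles.

Phalloidin catches an intermediate, and cups that linger or abort can crowd an image without delivering extra cargo. Gadolinium in intact Hydra is a useful warning, since it markedly increases cups with no detectable gain in filled vesicles after a 20-minute pulse. Your inhibitor could raise both in macrophages, but only a cargo assay can tell you.

Pulse inhibitor and vehicle wells side by side in at least three independent cultures, wash, and count retained vesicles after the same delay. Analyze fields as nested within cultures, and shorten the booking only if vesicle yield rises. Check the yield again in your first full treated batch.

If the extra cups bring no extra vesicles, try a pH-insensitive dextran, because weak acidification dims pHrodo. Then film a live actin reporter with dextran and score the fraction of cups that leave a filled vesicle.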